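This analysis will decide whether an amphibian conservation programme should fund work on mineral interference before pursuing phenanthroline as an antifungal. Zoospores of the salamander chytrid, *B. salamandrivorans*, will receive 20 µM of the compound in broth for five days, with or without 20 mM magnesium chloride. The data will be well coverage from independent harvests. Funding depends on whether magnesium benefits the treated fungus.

The primary comparison will be combined versus chelator-only wells on day 9, after every well is changed identically to plain medium on day 5. Magnesium shows no rescue during exposure but partly restores later growth. That benefit is dose-dependent and known from one strain, so we will test ours at 4, 20 and 100 µM.

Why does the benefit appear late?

The cause is unsettled. Magnesium may preserve arrested spores, or may only accelerate regrowth.

Either way, we will recommend funding if magnesium improves recovery, accounting for harvest and multiple comparisons.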